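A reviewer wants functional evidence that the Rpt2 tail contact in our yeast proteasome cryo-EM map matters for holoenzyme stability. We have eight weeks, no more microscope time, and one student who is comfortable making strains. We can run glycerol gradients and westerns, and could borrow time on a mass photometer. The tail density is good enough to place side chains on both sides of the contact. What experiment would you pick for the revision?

I'd make structure-guided mutants at the native locus and compare how their proteasomes survive a salt challenge on glycerol gradients. Use wild type, an Rpt2 truncation removing the contacting residues, a substitution of the best-buried tail side chain, and a substitution of its partner in the pocket. Matching effects from both sides make the strongest case. Deleting just the last residue may leave much of the contact intact, so remove at least the three-residue HbYX motif. Cells lacking those three are viable and retain enough 26S to assay.

Allow three weeks for strains, starting in a diploid with tagged Rpn11, three for measurements, and two for repeats and writing. Affinity purify the holoenzyme, incubate for 30 minutes at 30°C in roughly 50, 150 and 300 mM NaCl, and run 10 to 40% gradients in matching salt with 1 mM ATP and 5 mM MgCl2. Blot for a base and a core subunit, then repeat the most informative condition with three independent preparations. Starting from assembled particles helps separate stability from assembly, and westerns avoid confusing either with gating.

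Mass photometry is a quicker readout if the preparations are clean. Measure at about 10 to 20 nM, at a fixed time after dilution. If a mutant falls apart during purification, run gradients on lysate instead.

The Rpt2 tail may matter more for gating than attachment, so if the mutants track wild type even as it dissociates, report that and soften the stability claim.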